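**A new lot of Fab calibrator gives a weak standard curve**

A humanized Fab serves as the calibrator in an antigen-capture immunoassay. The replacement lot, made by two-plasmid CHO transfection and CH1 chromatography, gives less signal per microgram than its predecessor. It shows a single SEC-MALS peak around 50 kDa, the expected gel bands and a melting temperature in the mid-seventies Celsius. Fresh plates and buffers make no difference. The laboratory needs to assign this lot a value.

The usual response is to repeat the purity checks and assign concentration by absorbance, but those checks establish only a stable, disulfide-linked dimer containing CH1. Some humanized Fd (VH-CH1) chains bypass the chaperone BiP and are secreted paired with each other, even when light chain is supplied. This homodimer passes every physical check above and adds absorbance without the expected binding. It can range from a trace to a large share of the protein.

1. **Identify the pairing first.** Calculate Fd–light, Fd–Fd and light–light masses, deducting 2 Da per disulfide and accounting for modifications. Seek each in both lots by non-reduced intact LC-MS. This step matters most. Seeing both chains after reduction cannot exclude a mixture. If only Fd–light appears, investigate other causes.
2. **Test the sequence.** Transfect the heavy-chain plasmid by itself and purify identically. Abundant, clean dimer indicates susceptibility and gives you a reference standard. Its yield does not tell you the lot's composition.
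3. **Measure the amount.** Resolve the reduced chains and determine the molar Fd:light ratio, R, with calibrated responses. Provided only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1). For example, R = 2 would mean that a third of the molecules are homodimer.
4. **Correct the preparation.** Increase the light-chain plasmid. A fivefold excess is worth trying, though it may not suit every sequence. Light-chain affinity capture should also remove the dimer, but this rests on reasoning, so test the eluate. If the calibrator's sequence may be changed, mutating dimer-interface residues in heavy-chain CDR2 or CDR3 can reduce self-pairing.
5. **Verify the result.** Repeat intact mass and antigen binding after any change. Binding alone does not demonstrate purity.

Until pairing has been measured, withhold the calibrator value and record the lot as consistent with Fab, Fd homodimer or a mixture.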